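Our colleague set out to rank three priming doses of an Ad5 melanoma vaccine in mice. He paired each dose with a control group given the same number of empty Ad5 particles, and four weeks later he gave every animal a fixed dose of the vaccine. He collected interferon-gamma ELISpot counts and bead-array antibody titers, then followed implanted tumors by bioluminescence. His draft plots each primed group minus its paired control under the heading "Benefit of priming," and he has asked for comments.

The main revision is to change the reference group. Mice that have met Ad5 usually make weaker antibody and CD8 responses to antigens it later encodes, and sometimes make none. Even one exposure can impair CD8 responses. The plotted gaps therefore probably include harm done to the controls, which may vary with dose and distort the ranking.

I recommend repeating the experiment as follows.

1. At each priming dose, retain vaccine then vaccine (A) and empty vector then vaccine (C). Add buffer then vaccine (B) as the primary comparator, and buffer twice (D) as the tumor baseline. Match routes, timing and the final vaccine dose.
2. Confirm beforehand that the insert carries a known CD8 epitope for this strain, or blank ELISpot wells will be hard to interpret. Should the work ever pair a CD8 immunogen with a Friend virus envelope vector, which can suppress responses to other antigens, give the immunogen three weeks earlier and verify against that immunogen alone.
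3. Measure anti-Ad5 antibodies before the second injection to confirm exposure.
4. Rank doses by A − B, the total benefit, using mean logs for titers. Also report C − B, the vector effect, and A − C, the antigen's contribution. These two add up to the total.
5. Give C − B a confidence interval and a two-sided test separately for antibodies, spots and tumor burden. If A resembles C and both beat B, vector exposure may explain much of the benefit.
6. Inspect detection limits. An absent tumor signal in both A and C does not establish equivalence.

Expect suppression, but let your own C − B settle the direction, because similar schedules have behaved differently in different hands. Antibodies can increase against epitopes displayed on the capsid fiber and, on thin evidence and for unknown reasons, against Friend virus antigens. Restrict the conclusions to Ad5 in mice.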